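Does choosing the excitation light guarantee that only one substance answers? Cell biologists counting green reporter cells may switch off the ultraviolet laser to silence a fluorescent drug, trans-Ned 19. Its glow can reach the green detector regardless, turning negative cells into apparent positives. Drug-treated cells without the reporter reveal the error. In general, selectivity must be tested on a sample lacking only the target.

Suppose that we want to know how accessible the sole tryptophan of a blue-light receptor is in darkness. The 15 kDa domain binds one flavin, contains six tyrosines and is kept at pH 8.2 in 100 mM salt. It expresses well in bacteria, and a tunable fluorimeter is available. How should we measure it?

Any fluorescence method must pick out one residue among many, and light from others will be counted as its own. The customary choice, 295 nm, resembles switching off that laser: it excludes neutral tyrosine but still excites tyrosinate. Some protein tyrosines ionize near pH 8, and probably explain emission at 340-345 nm that mimics partly exposed tryptophan. A buried site could thus look accessible, and quenching slopes could err either way.

Do not assume, therefore, that 295 nm gives tryptophan alone. First replace the tryptophan and measure that variant at identical concentration, pH and settings. Negligible emission permits ordinary analysis. Otherwise subtraction is only approximate, because this background, unlike the drug, belongs to the molecule being mutated. Incorporate 7-azatryptophan using a tryptophan auxotroph, confirm normal activity, and probe the site with excitation at 310 nm and detection near 380 nm.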